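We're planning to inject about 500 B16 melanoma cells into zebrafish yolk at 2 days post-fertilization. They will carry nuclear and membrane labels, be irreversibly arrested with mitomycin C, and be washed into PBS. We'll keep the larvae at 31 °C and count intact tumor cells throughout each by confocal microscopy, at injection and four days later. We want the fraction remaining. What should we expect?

Uneven injections are most people's first concern, but each larva supplies its own baseline. What catches my eye is the unwatched interval, because a population that multiplies and is then culled can appear never to have changed. Ordinary B16 grafts can do this in yolk, expanding until day 3 before a sudden loss that may be immune. Since labs also see flat or falling curves, anyone measuring growth should check with daily imaging and another site.

A concealed growth phase requires division, though, and your cells cannot divide. Their starting count is also their maximum, and no new cells can replace those lost.

Expect a fraction at or below one, within counting error. How far below is for your experiment to find. Go ahead with the two counts, divide the second by the first for each larva, and report that as four-day persistence of arrested cells.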